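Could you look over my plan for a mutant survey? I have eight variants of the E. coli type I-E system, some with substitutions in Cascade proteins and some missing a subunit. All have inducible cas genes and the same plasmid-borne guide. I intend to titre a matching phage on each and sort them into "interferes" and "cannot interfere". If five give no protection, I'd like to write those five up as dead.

Use the plaques to identify strong interference, but hold the verdict on the negatives. A weakened type I-E variant can give no plaque protection yet reduce transformation by a target plasmid about tenfold. This is established for loss of Cas6e, so regard your other negatives as unresolved.

Build an empty vector, a target with the protospacer and a functional PAM, and an escape plasmid with a single protospacer mutation that abolishes targeting. All three must coexist with your guide plasmid. Give any processing-nuclease mutant a terminator-ended guide that needs no cutting.

Induce each negative variant and the parent, then make them competent. Electroporate 10 ng of each plasmid separately, select for the incoming plasmid, and work out colonies per microgram in at least three repeats. Compare within each strain, expecting a roughly 100-fold target drop in the parent. The escape plasmid excludes poor competence and nonspecific insert effects.

With the parent working, classify variants showing a target-only drop as "residual interference" and those showing none as "undetectable under these conditions".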